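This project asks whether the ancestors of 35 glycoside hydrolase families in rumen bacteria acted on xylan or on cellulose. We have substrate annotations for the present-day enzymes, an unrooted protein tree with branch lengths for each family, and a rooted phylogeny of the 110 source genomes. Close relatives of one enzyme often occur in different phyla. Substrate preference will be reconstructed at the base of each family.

Ancestral states depend on the root, so we will settle that first. Each tree will receive a minimal ancestor deviation (MAD) root from its branch lengths and then be reconciled to count transfers. Families above roughly 0.05 transfers per leaf (0.1 for nearly error-free trees) will retain it. Even tuned parsimony suffers from tree error, and under heavy transfer it roots near the tips, which could make a recent substrate preference look ancestral. The remainder will be rerooted by parsimony with loss/duplication/transfer costs of 1/2/5, which locates roots better than the customary 1/2/3.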